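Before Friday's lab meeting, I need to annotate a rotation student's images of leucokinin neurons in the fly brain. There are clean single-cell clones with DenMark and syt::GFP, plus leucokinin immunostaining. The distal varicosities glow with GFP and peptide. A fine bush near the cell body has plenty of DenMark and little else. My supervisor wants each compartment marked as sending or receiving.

The bush probably receives, but can I say that it doesn't send? My only synaptic vesicle reporter matches the leucokinin stain, which is what I would expect if syt::GFP were riding mostly on dense-core vesicles. However bright the varicosities are, they don't tell me whether I could see a clear-vesicle synapse in the bush.

I'll set up nsyb::GFP clones now and stain them for leucokinin. Distinct puncta in the peptide-free, DenMark-positive bush would point to both sending and receiving. If that reporter is also missing, I'll be comfortable calling it input. I shouldn't presume either outcome, as the evidence for this reporter bias comes from just one class of neuron.

If the reporters disagree, I'll request serial sections with immunogold and search for clear-vesicle clusters or dense bars opposite postsynaptic thickenings. Finding few wouldn't prove rarity, since a peptide label misses many such fine branches.

On Friday I'll present the varicosities as likely peptide release sites and the bush as receiving, with its synaptic output still undetermined.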